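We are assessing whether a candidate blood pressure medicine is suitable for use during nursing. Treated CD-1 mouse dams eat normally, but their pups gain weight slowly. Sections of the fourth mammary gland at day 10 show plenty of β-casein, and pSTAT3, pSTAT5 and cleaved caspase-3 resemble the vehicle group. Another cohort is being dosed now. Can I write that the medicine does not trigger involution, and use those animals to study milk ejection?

Slow growth alongside normal sections can arise because the litter draws on ten glands while the slide represents one. Thoracic glands can regress even as the fourth pair keeps its lactating markers. Abundant β-casein does not show that enough milk reaches the pups, either.

For now, write "involution was not detected in gland #4." In the coming cohort, record teat use and pup deaths, photograph every pair, and collect #3 and #4 from all dams, along with any abnormal gland and its vehicle counterpart. Weigh them individually, then fix one side and freeze the other consistently.

Run your four stains at both positions and count alveoli and nuclei per area. Compare treatment with vehicle at each position, with the dam as the unit. Alveolar loss with elevated pSTAT3, increased death and diminished pSTAT5 at either site indicates involution, though you should check whether pups had deserted that teat.

The precedent is one genetic model, so your medicine may behave differently. If both positions prove normal, ejection becomes a better lead, alongside milk composition and maternal care.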